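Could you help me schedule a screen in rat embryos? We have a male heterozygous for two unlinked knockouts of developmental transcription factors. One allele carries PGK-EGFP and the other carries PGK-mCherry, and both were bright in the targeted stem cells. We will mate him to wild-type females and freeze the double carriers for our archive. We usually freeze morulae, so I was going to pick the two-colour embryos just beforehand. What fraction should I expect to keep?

First find out when the rat embryo begins strongly transcribing each of the two genes you disrupted. That may decide whether you see any two-colour morulae at all. Although PGK is called constitutive, a knocked-in copy can stay dim until its host gene turns on. In mice, that means around the 8-cell stage at Pou5f1 but only the blastocyst stage at Sox2. Brightness in stem cells cannot tell you this timing.

1. Give each colour a provisional onset from rat expression data for its host. Ignore RNA inherited from the egg and trace early transcription.

2. For each colour, calculate the visible fraction as p = t × d. Transmission, t, is 0.5 here. The share of carriers you can detect, d, is near zero before onset, intermediate around it and near one afterwards.

3. Calling the colours G and R, expect pG × pR with both, pG(1 − pR) green only, pR(1 − pG) red only and (1 − pG)(1 − pR) dark. If both hosts are well under way in morulae, you keep a quarter. If one starts in blastocysts, you keep almost none, although a quarter are still double carriers.

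4. Culture a pilot batch individually beside wild-type embryos, image at each stage and then genotype them. This measures d. Schedule the screen for the first stage that separates carriers cleanly in both channels, even if that means freezing blastocysts.

5. At each session, check that each colour appears in about half the embryos. A shortfall suggests you are discarding carriers. Also immunostain spare positive and dark embryos for the target proteins, remembering that heterozygotes retain a working allele.

The pilot matters because this prediction rests on qualitative evidence from two mouse loci, where fluorophore brightness, maturation and cassette design may also contribute. Rats could behave differently.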